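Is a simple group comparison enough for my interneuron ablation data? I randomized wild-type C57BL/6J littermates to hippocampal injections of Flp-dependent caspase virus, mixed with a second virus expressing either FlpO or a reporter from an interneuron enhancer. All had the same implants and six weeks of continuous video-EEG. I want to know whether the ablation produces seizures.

Most people would compare seizure frequency between the two groups, and here that is right. The comparison misleads when FlpO comes from an inherited knock-in such as Vgat-FlpO, because operated carriers can seize without ablation. You would then need unablated carriers and a pre-ablation baseline. Your mice are all wild type, and FlpO arrived by randomly assigned injection, so no driver allele distinguishes the groups. Go ahead and compare weekly rates, treating each mouse as one experimental unit, and report the differences with confidence intervals.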